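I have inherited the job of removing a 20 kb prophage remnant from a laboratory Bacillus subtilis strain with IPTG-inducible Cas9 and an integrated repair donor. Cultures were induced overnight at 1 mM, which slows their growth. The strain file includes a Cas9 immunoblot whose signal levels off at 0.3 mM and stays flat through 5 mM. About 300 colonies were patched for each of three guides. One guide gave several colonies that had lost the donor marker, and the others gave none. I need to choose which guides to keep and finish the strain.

Before I shelve two guides, I should ask whether they had enough Cas9. Weak guides can look inactive when Cas9 toxicity has forced someone to hold the inducer low enough for continuous growth. In that case there is unused promoter capacity, and about one generation at five times the growth-arresting dose, followed by plating without inducer, may uncover deletions.

Here, though, the blot levels off at 0.3 mM, and the editing was done at 1 mM. The promoter was already saturated, and the cells still grew. A short exposure to more IPTG would make no more Cas9, so I will keep the overnight protocol and take the guide that produced candidates.

1. I will streak its marker-sensitive colonies to single colonies on plates without IPTG.
2. I will patch them again with and without the donor antibiotic to make sure the marker is gone.
3. I will run PCR with primers outside both homology arms, alongside the parent. Marker loss alone is not proof, since the donor can also recombine out and leave the original locus.
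4. I will sequence the junction and freeze confirmed clones.
5. If none is correct, I will repeat the overnight induction at 1 mM without donor selection and screen fresh colonies. If that also fails, I will check the donor and design new guides.

For the other two guides, zero among n colonies gives an approximate 95% upper bound of 3/n. I will record each as below about 1% at full induction. They might work occasionally, but finding a deletion of frequency p takes about 3/p colonies, and I have no reason to patch that many while there are candidates waiting. I can set those guides aside and order the primers today.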